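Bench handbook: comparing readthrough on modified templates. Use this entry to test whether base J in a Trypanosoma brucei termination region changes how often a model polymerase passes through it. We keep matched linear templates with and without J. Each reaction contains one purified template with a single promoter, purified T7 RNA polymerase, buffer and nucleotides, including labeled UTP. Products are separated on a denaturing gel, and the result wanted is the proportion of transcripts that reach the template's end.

Ordinary band quantification is appropriate. In RNA from trypanosome cells, J-dependent peaks can disappear in rRNA-depleted libraries, probably beneath abundant background antisense, so poly(A) libraries are needed alongside them. These reactions contain no cellular RNA, and their products are viewed directly without selection. A second preparation would add nothing.

1. Run three independent reactions per template under identical conditions, so that you can estimate variation.
2. Include a reaction without template, to confirm that the bands depend on the added DNA.
3. Load a size ladder, so that you can distinguish full-length RNA from products ending in the test region.
4. Image below saturation and subtract lane background, to keep signal proportional to label.
5. Divide each band's intensity by the number of uridines in that product, because longer RNAs usually carry more label.
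6. Calculate readthrough as full-length/(full-length + stopped), which corrects for loading, and compare the templates.

Report the result for T7 polymerase, since the trypanosome enzyme on chromatin may behave differently.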